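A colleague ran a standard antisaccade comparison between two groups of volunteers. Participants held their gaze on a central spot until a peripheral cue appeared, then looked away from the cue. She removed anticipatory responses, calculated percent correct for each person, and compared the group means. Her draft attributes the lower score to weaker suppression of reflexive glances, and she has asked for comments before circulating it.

The interpretation goes beyond the measurement. Stronger capture, more frequent rule lapses and earlier responding can each lower a mean score. Reflex-like errors often occur at 160–250 ms in non-urgent tasks like hers, but latency does not prove their cause. The dip near 100 ms seen in urgent human and macaque gap tasks requires early responses, which her instructions discouraged and her filter may have removed.

She should restore those trials. If they are scarce, she can estimate only the plateau and needs new sessions. In these, fixation offset should mean go, with the cue following unpredictably by 0–350 ms and a deadline 450 ms after offset. She should gather several thousand trials per person, guesses included, and plot accuracy against cue-to-saccade time in sliding 20–40 ms bins.

The main comparison is when the curves climb to 75%. The below-chance dip indicates capture, and lapses should be counted only once each group levels off. Because published findings are mixed, she should verify the chance baseline, dip and plateau herself.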